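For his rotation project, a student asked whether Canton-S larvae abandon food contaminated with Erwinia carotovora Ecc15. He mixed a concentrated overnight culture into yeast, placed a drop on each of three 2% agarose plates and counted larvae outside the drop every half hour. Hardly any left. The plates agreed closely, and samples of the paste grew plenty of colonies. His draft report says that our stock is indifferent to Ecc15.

The conclusion is premature, because responsive larvae also stay on this mixture when it sits on agarose. Overnight cells are in stationary phase and seem to need fresh nutrients from the plate before they become aversive. The yeast is not enough. That explanation is inferred, and the cues are unidentified, but neither matching replicates nor viable colonies show that a cue was present.

He should run LB agar beside agarose, using one batch of food. Mix 100 µL of Ecc15 at OD600 200 in PBS into 0.5 g of yeast, spot 100 µL per plate, and let it sit on the plate for 30 minutes at room temperature. Add at least 40 rinsed second instars, keep them dark, and score the fraction off the food repeatedly for 2.5 hours or more. Use triplicates in three independent experiments.

On LB, also test clean yeast, heat-killed Ecc15 and harmless E. coli at matched density, all of which should retain larvae. If the stock responds normally, most larvae will leave live Ecc15 on LB while staying put on agarose.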